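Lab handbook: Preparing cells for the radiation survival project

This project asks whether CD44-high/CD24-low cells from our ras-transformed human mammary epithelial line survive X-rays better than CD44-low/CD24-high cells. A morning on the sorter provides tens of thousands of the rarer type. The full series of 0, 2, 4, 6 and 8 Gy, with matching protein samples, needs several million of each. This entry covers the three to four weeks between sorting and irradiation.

1. Sort both populations to greater than 99.5% purity. A clean start makes later changes easier to interpret.

2. **Expand both on adherent plastic in complete medium with serum.** Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, with penicillin/streptomycin. Include 1 µg/mL puromycin only for resistant stocks. This choice matters most, because it can keep both phenotypes intact for approximately a month.

3. Keep mammosphere medium out of the expansion flasks. Attached stem-like cells growing in it generate epithelial CD44-low/CD24-high cells within 14 days, and sorted non-stem cells do not survive. The enrichment it gives in suspension mostly reflects selective death. Use it on adherent plastic only to test differentiation capacity.

4. Measure each fraction's growth and set its seeding density and passage interval accordingly, since no best values are known.

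5. Run CD44/CD24 flow cytometry weekly and on irradiation day, setting gates with parental cells. Purity at sorting does not guarantee purity at exposure. Stem-like cultures should stay mesenchymal, express vimentin and lack cytokeratin 14. If CD24 climbs or epithelial islands appear, check the medium before sorting again, or the drift may recur.

6. Test function on a spare aliquot, because markers alone do not demonstrate self-renewal. Seed 5,000 cells per well in mammosphere medium in ultralow-attachment 96-well plates, then dissociate and reseed after seven days. Stem-like cells should rebuild spheres, while non-stem cells should give only tiny clumps.

7. Validate the conditions on first use and whenever the line or medium changes. Culture both fractions in each candidate for 14 days, comparing viability, markers and morphology. The evidence is limited to one model, and other laboratories report mixed outcomes. Serum itself is not proven to be the stabilising ingredient, and other serum-free media, such as MEGM with pituitary extract, may also work.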